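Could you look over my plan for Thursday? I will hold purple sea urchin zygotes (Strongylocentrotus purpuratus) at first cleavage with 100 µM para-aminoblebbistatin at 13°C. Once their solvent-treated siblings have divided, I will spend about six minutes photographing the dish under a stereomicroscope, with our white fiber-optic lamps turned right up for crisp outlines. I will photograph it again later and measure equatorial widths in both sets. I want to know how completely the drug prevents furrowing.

Change the photography first. In this species, 5–7 minutes of intense white fiber-optic light makes arrested embryos start constricting with the drug still present, and they can finish dividing. Your pictures could make a good block look poor.

Keep the main culture dark. To test gentler lighting, put one arrested aliquot through the whole photo session and leave another in darkness at the same temperature, watching for lamp heating. With the solvent controls divided, score both together. Count deep furrows or completed divisions as escape. Elongation, equatorial flattening and slight constriction all occur during arrest.

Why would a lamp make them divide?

The cause hasn't been established. Light might inactivate the drug, or warmth might let partly inhibited embryos constrict, so control both. Nor is a dimmer lamp known to be safe, which is why you test it.

If both aliquots escape, check dose, dissolution and timing. If only the photographed one does, try less light and heat, retest, and take your widths from previously unexposed aliquots. Photograph the same dish twice only with settings at which both stay arrested.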